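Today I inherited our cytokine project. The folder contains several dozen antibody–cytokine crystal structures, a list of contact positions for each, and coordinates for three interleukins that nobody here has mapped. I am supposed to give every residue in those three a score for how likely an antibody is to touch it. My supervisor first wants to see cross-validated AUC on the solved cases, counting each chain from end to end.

Epitopes resemble other protein surface far more than they resemble the core. Since buried positions count in my AUC, that compositional difference is much of my usable signal. I will therefore compute log[p_epitope(a)/p_background(a)] for each amino acid with all non-contact positions, buried ones included, in the denominator. Then I will add these values over roughly 22 Å around each residue, giving nearer neighbours more weight. Restricting the counts to the surface and adding accessibility afterwards would look tidier, but accessibility would not fully repay the loss, probably because regional composition carries information that geometry misses.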